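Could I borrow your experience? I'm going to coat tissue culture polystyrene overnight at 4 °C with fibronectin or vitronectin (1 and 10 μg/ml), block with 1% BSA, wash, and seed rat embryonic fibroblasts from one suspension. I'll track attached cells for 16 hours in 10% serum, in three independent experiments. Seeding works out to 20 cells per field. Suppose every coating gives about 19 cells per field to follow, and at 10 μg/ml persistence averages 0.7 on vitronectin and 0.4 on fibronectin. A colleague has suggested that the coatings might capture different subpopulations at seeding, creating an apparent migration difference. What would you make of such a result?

My first reading is that these fibroblasts travel straighter on vitronectin than on fibronectin, since 0.7 against 0.4 is a large gap on a scale from zero to one.

Could selection at seeding produce that? The coatings would have to retain substantially different sets of cells, which means leaving a good many behind. But you seed 20 per field from one suspension and follow about 19 on every coating, so roughly 95% are represented. Even if each coating lost an entirely different 5%, the two populations would still have about 18 of their 19 cells in common. Swapping one cell in 19, from perfectly straight to going nowhere, moves the mean by only about 0.05. Your gap is 0.3, around six times that extreme case.

So there are too few missing cells for your colleague's explanation to work. I'd take the result as it stands: at 10 μg/ml under your conditions, the same cell population migrates more persistently on the vitronectin coating than on the fibronectin coating.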